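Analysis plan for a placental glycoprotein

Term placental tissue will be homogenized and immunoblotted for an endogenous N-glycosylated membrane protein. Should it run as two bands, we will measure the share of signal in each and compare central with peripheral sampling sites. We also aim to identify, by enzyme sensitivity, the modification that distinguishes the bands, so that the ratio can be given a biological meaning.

An N-glycoprotein doublet can remain after phosphatase or PNGase F individually and yet become one band after both. This is known for a tagged protein overexpressed in cultured human cells. For placenta, we will treat negative single digests as inconclusive and make no assumption that the bands will merge.

Each homogenate will supply four aliquots: mock, phosphatase, PNGase F, and PNGase F followed by phosphatase. Digests will follow supplier protocols, with protease inhibitors and uniform denaturation and buffers. The set will share a gel chosen to resolve the deglycosylated protein.

The primary comparison, made separately for each doublet, will be PNGase F alone against both enzymes. Activity on a control substrate will not count as evidence that our target was dephosphorylated. Only pairs that no digest merges will proceed to cleavage and O-glycan analysis.

Any pair merging solely in the combined reaction will be digested again with orthovanadate present, which should block a merger caused by dephosphorylation. Where it does, we will report the band ratio as probably reflecting phosphorylation.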